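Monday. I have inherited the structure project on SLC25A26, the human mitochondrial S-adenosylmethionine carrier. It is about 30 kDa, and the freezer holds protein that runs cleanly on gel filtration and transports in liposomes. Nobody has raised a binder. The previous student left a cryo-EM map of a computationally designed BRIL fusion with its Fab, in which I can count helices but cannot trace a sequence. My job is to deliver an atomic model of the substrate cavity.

That complex is already heavy enough to align, so I doubt mass is the problem. A junction can look like one unbroken helix in a prediction and still flex, smearing the carrier when particles align on the Fab. Another round of junction design could leave me in the same place. I want a firmer grip, and a relative can lend me one. Uncoupling protein 1 has a published nanobody that binds mainly the loop joining transmembrane helices 4 and 5. Its different function does not matter, because the fold is shared.

First I will check that my corresponding loop is about as long, is poorly conserved across orthologs and can be mutated without losing transport. If it matters for function, I will return to BRIL.

Next I will overlay the donor complex on my model and exchange the full epitope-bearing stretch, around 20 residues. The crossovers go where the backbones coincide, with the register intact and no linkers, since slack would defeat the purpose. I must also rebuild the loop's surroundings, so I will change any nearby residue that should brace it or contact the nanobody, looking especially within four residues of each end.

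Then the nanobody needs bulk. I will copy in the Fab-contacting framework residues from TC-Nb4, trim the amino terminus if needed and leave the antigen contacts alone. That lets it bind NabFab, the universal anti-nanobody Fab. I will purify in undecyl maltoside, add the nanobody, NabFab and the anti-Fab nanobody that stiffens the elbow, and freeze only when all four coelute.

The precedent is just one protein, so I need my own controls. I will compare expression and uptake with wild type, look for side chains in the carrier during a pilot collection, and check the overall shape against the old map. I will label the grafted loop as non-native.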